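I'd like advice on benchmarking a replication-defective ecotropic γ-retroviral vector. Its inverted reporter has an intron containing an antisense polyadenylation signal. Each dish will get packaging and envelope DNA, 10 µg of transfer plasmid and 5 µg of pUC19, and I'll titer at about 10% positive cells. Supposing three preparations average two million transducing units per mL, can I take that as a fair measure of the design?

An extra ingredient beside a built-in fix makes me ask whether both target one problem, since a superfluous remedy can drag performance down. With this intron already preventing double-stranded RNA, a fourth plasmid expressing the suppressor Nodamura B2 can depress titer, perhaps by hampering packaging. The result would then understate the design.

That requires B2 protein in the producers, though, and your fourth plasmid is just carrier DNA, encoding no suppressor. The intron is working alone, and your supposed titer lies in the expected range. Keep the mix, and report the mean and spread as the vector's yield under those conditions.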